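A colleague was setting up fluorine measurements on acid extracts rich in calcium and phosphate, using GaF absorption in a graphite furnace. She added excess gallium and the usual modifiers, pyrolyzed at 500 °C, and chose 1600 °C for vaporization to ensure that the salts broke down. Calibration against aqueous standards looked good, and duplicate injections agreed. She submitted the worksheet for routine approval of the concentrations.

These extracts should be rerun, chiefly because the vaporization step is hotter than GaF formation requires. The molecule forms readily by 1200–1300 °C. At 1600 °C, otherwise harmless calcium can depress recovery by around 20%, probably through competing CaF formation, while phosphate contributes more overlapping absorption. The errors have opposite signs but cannot be trusted to cancel. Duplicates share both, and aqueous standards show neither.

She should scan an extract and a standard between 1000 and 1600 °C and adopt a temperature slightly above that of the maximum signal, probably 1300 °C. Because the sizes of these effects are not well established, she should also measure 0.1 mg/L fluoride alone and with each interferent, in replicate.

Next, she should dilute toward 0.1 mg/L and spike a matching portion with another 0.1 mg/L. Integrated absorbances give the diluted concentration as c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). Phosphate can still inflate results at 1300 °C, and spiking cannot remove overlap, so persistent structured background calls for further dilution.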